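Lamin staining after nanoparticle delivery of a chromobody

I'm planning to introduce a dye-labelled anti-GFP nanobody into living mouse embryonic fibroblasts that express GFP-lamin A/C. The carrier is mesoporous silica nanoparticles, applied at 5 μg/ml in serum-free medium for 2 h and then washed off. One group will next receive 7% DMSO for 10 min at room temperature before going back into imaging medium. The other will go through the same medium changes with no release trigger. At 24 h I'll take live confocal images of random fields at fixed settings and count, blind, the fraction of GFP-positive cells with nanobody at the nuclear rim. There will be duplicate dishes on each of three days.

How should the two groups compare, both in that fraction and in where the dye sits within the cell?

Your readout depends on how much nanobody leaves the endosomes, so start with the supply. Roughly, 1 ml over 100,000 cells offers 50 pg of particles per cell. With a few percent taken up and a few percent loading by weight, each cell gets around a million nanobodies. If, for illustration, 0.1% escapes, a thousand molecules spread over some 500 μm² of nuclear envelope will barely register. A few percent escaping gives tens of thousands, enough for a visible rim. GFP-lamin probably offers 100,000 to a million sites, so escape should limit the signal well before binding saturates.

Could the DMSO pulse come too early, or be too mild? Endocytosis takes minutes to tens of minutes, so plenty of particles should be inside after 2 h. At 7%, DMSO is about 1 M, and adding and removing it perturbs membranes and imposes an osmotic shock. That should make some endosomes leak while sparing most cells, but it won't empty them all.

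Could the signal disappear by 24 h? A free 15 kDa nanobody crosses nuclear pores within minutes and binds GFP with nanomolar or better affinity, and lamins turn over slowly. One division might halve the signal, and some protein will degrade, costing you the faintest cells. Erasing the difference would require much faster loss, or spontaneous leakage rivalling the trigger, and both are unlikely.

Expect a clearly higher rim-positive fraction with DMSO, though probably still a minority. My rough guess is a few percent or less without the trigger and 10–20% with it, with the direction much firmer than the numbers. Untriggered cells should show dye almost entirely in cytoplasmic and perinuclear endolysosomal puncta. DMSO-treated cells will keep those bright puncta, with responders also showing a fainter continuous rim that matches the GFP-lamin.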